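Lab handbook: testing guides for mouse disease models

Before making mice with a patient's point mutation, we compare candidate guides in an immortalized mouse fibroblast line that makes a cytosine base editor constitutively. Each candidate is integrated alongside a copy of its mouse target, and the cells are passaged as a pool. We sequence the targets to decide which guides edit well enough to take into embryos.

1. Plan harvests from two independent infections for days 10, 14 and 17. From about three weeks, editing can drop and replicates can disagree despite high coverage, possibly because weakly editing cells multiply faster.
2. Sample days 3, 6, 21 and 27 too, because this timing comes from one human line.
3. Select consecutive days with near-maximal editing and agreement across days and replicates. Including any later decline would underrate guides.
4. Divide summed edited reads by summed total reads across those days to reduce noise. Do this per infection, since repeated harvests are not independent.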